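A quick look at the numbers can suggest that a mutant bacterium makes biofilm perfectly well, when it makes none. After viruses burst some of the cells, others gather into large clumps, possibly pushed together by released polymers. Software that totals dark objects adds these to the biofilm score.

Pollen can be flattered too. Certain genotypes bear small blobs, probably extruded cytoplasm, that take up the viability stain. Each is counted as a viable grain without being added to the total number of grains, so the percentage climbs.

In each case something meets the visual test without being the target, and does so more in one group than another.

Exercise.

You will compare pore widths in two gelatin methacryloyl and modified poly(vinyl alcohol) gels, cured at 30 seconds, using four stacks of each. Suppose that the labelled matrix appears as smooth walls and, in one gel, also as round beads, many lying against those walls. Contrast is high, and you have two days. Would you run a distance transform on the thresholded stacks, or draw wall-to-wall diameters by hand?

Solution. Two different things pass the brightness test, and one is confined to a single group. The walls correspond to true biofilm or whole grains, and the beads to clumps or blobs. Because beads supply extra boundaries, this error runs downward: their gel would seem to have narrower pores even if the wall spacing were identical.

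Draw the diameters by hand. Trapped matrix droplets shorten distance-transform values even when thresholded perfectly. Filtering rescues the biofilm and pollen counts, and free droplets can similarly be found in 3D and counted as pore space, but beads touching a wall merge with it in the mask. Choose pores by the same sampling rule in both gels, and measure through any droplets to the true wall. Measure the bead-free gel manually too, so that a difference between methods cannot pose as a difference between gels, and label all the values as manual.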